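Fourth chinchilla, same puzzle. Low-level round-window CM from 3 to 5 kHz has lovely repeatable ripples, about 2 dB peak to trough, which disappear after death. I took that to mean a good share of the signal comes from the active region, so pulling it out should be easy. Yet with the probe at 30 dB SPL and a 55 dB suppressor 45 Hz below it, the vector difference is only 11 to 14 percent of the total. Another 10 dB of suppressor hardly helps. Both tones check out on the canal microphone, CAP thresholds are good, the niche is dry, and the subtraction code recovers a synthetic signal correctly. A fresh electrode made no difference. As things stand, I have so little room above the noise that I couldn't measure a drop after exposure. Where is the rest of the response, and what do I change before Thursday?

Nothing is missing. A 2 dB peak-to-trough ripple implies a component about 11.5 percent the size of the main one, just what you're extracting. Your suppressor acts at the probe's peak, where phase changes rapidly and the currents largely cancel, so more level hardly helps. The rest comes mostly from passively driven basal hair cells, whose currents add nearly in phase.

For Thursday, keep the 55 dB suppressor but use about 2.1 times the probe frequency, which should roughly triple the residual. It then reflects the suppressor's place, so to test 4 kHz, put the suppressor there and the probe near 1.9 kHz. Confirm the gain before exposing. With probes below about 2 kHz, watch for steep phase slopes suggesting neural contamination.

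If you need the probe's own peak region, or more headroom, pick a quarter of your frequencies and average four times as long for a 6 dB gain, interleaving conditions and rejecting noisy sweeps. Also try a 40 dB probe with a 60 to 65 dB suppressor, since the residual should grow in microvolts even if its percentage falls.

Aim for 15 dB of baseline headroom. If you can't get it, report vanished residuals as upper bounds and lean on CAP thresholds.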